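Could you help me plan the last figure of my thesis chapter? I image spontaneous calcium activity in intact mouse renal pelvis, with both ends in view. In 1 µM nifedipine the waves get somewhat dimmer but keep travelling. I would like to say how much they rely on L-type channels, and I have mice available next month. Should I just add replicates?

Spend those mice on different blockers first, because repeating nifedipine cannot show whether your answer is peculiar to it. At 1 µM, nicardipine can leave wave rate and spread intact where isradipine leaves nothing detectable. Persistence could mean poorly blocked Cav1.3, while silencing could include T-type inhibition, though neither is proven.

Give separate groups nicardipine, isradipine, T-type-selective TTA-A2, or time-matched vehicle, covering 1 nM to 10 µM in log steps. Submicromolar suppression by both dihydropyridines backs an L-type requirement. If just isradipine succeeds, call the waves "isradipine-sensitive." A TTA-A2 response implicates T-type channels without settling how isradipine acts.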